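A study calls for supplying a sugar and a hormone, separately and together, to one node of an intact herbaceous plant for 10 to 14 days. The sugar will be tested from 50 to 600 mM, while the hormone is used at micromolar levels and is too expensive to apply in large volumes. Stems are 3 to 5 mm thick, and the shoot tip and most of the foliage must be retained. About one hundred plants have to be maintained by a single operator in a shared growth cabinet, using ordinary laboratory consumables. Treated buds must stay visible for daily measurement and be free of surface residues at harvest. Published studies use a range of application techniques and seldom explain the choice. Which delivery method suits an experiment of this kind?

I would use a cotton stem wick for the hormone and a cut leaf stalk for the sugar. Both feed continuously from small volumes and keep buds clean. Wicks suit sugar up to 200 mM, but from about 300 mM it can crystallize even on protected thread. Feeding every sugar dose by leaf keeps them comparable.

1. Draw prewetted, unglazed thread through the stem with a fine needle, about 5 mm below the node.
2. Dip both ends in a staked, capped microtube holding 0.5 to 1 mL. Sleeve the thread and seal the punctures with Parafilm.
3. Cut the rachis of that node's leaf, keeping two basal leaflets, or the petiole of a simple leaf. Immediately immerse it in a 1.5 mL tube of sugar solution, and recut 0.5 cm after a week.
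4. Replace solutions every two days, weighing tubes to estimate uptake.
5. Fit both feeds to every plant, including solvent and matched mannitol controls.

Pilot 600 mM with dye for the full period. Rachis feeding works in rose, but your species may take up less or shed stumps early, and solution travels beyond the node. If the hormone must stay local or stems split, apply it in lanolin below the bud.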